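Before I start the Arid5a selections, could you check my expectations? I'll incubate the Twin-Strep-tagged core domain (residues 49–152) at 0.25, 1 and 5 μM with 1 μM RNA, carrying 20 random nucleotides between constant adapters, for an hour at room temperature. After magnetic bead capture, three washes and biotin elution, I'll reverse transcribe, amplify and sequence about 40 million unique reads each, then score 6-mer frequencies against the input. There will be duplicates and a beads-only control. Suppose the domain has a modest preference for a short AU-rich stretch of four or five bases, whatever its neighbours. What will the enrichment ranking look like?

I recognise this as RNA Bind-n-Seq, which was developed on conventional RNA-binding proteins that grip short, single-stranded motifs fairly tightly. It relies on the motif being well represented in the pool, being accessible, and holding RNA on the beads through washing. Does an isolated ARID domain, a fold better known for binding DNA, fit?

Representation is fine. A given four-base site occurs in roughly 6% of random 20-mers and a five-base site in about 1.5%, leaving plenty of room for enrichment. Since the preference is short and independent of its neighbours, 6-mers can capture it. The constant adapters could add background binding or pair with some inserts, but AU-rich sites tend to be accessible, so I would expect that to dilute the signal or reshuffle close ranks without replacing the motif.

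Retention gives me more pause, because a small domain may bind weakly and lose RNA during three washes. However, micromolar protein and dense packing on beads favour capture and rebinding, and washing also removes the less preferred sequences. To erase the ranking, background would have to swamp nearly all selective recovery. With 40 million reads, each 6-mer is counted roughly 150,000 times, so counting noise is below 1%, and even 10–20% enrichment should be clear. The beads-only sample will show whether recovery or amplification alone favours AU-rich sequences.

I therefore expect a family of overlapping AU-rich 6-mers at the top, sharing the preferred core in different registers with varying flanks. An exact five-base core gives up to eight such 6-mers, and a four-base core up to 48. Near matches should form a shoulder above a bulk close to one, with GC-rich sequences slightly depleted. Top enrichments will be modest, as a rough guess 1.2- to 2-fold. The family should recur across duplicates and concentrations, although its internal order and strength will vary, and aligning its members should recover the motif.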